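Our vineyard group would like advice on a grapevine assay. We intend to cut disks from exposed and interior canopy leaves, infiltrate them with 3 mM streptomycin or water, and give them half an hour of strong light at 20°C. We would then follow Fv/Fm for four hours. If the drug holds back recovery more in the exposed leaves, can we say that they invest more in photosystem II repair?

A quick reading would credit the whole drug effect to repair, when the treatments might also differ in zeaxanthin, which is linked to lasting fluorescence quenching. In detached Arabidopsis, pea and tobacco leaves, streptomycin slows zeaxanthin epoxidation after moderate light stress, even when Fv/Fm matches controls, and largely stops it after severe stress. Spinach shows no effect after moderate stress, so assume neither outcome for grapevine and measure the pigments in this run.

Cut extra disks from both canopy positions for both treatments. Sample before the light, immediately afterward and at one, two and four hours of dim recovery. Darken each disk for five minutes, read Fv/Fm and freeze it in liquid nitrogen. Extract with acetone, centrifuge, filter and quantify violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z) by reversed-phase HPLC. Calculate the de-epoxidation state as 100 × (Z + 0.5A)/(V + A + Z).

Compare drug with water within each canopy position. Higher values with streptomycin mean that retention confounds your comparison, and lincomycin is then worth trying to test drug specificity. Attribute the canopy difference to repair only if the drug and water pigment curves match throughout recovery in both leaf types.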